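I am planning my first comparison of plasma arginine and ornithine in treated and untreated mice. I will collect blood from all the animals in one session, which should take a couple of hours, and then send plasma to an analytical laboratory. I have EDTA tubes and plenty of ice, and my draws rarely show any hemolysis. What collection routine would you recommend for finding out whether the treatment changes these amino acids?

Centrifuge every sample immediately after its draw, transfer the plasma, quick-freeze it and keep it at −80°C. Space the animals out so that no tube waits.

Ice and a lack of hemolysis do not ensure true circulating values. Within a session like yours, chilled whole blood can end up with plasma arginine below 20 µM and ornithine above 150 µM, probably because arginase converts one into the other. Nobody has established how commonly this occurs. You can check your own conditions by splitting several draws between immediate and delayed separation.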